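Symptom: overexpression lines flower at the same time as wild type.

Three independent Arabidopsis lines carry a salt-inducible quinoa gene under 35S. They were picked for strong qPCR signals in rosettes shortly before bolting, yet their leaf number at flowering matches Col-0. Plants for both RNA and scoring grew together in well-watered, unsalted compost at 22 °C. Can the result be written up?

Diagnosis: Picking lines from unstressed plants can mislead when the phenotype is scored under a stress that might deplete the transcript. Here, expression and flowering were measured in the same unstressed conditions, so the qPCR already describes the plants being tested. The gene's response to salt in quinoa does not change that.

Action: Keep the chosen lines and analyse as usual, without adding a stress treatment. Compare each line's leaf number with Col-0, give the differences with confidence intervals, and report no detectable flowering effect under these conditions despite strong transcript expression.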